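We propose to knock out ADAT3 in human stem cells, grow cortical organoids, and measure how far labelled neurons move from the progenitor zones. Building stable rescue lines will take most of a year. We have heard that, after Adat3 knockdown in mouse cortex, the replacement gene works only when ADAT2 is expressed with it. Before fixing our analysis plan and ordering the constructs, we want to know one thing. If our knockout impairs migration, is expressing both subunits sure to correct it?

No, although it is well worth including. In embryonic mouse cortical neurons, resistant ADAT3 alone fails to rescue the knockdown, and ADAT3 with active ADAT2 restores positioning, most likely because ADAT2 is otherwise in short supply. Human knockout cells could share that requirement or could manage with their own ADAT2. We will therefore compare the designs before building lines.

1. We will run a pilot in a tractable culture of human neural cells, using a migration assay and rescue constructs that the guide RNA cannot target.

2. Control cells will be compared with knockout cells given empty vector, ADAT3, ADAT2 or both. Control cells will also receive ADAT2 and the pair, to identify effects of overexpression.

3. We will vary the ADAT3 dose with ADAT2 present, so that underdosing is not read as failure.

4. The main outcome will be migration distance, summarized per independent culture. For each group, we will estimate the improvement over empty vector and the remaining gap from control, with confidence intervals. Scoring will include an early time point, before delayed cells can catch up.

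5. We will blot both subunits in total and soluble fractions. Reduced total ADAT2 would point to loss of the partner. ADAT3 that appears in the total sample but is scarce in the soluble fraction would point to insolubility.

6. If ADAT3 alone restores control migration, we will use the conventional rescue. If only the pair does, we will regard the defect as on-target and build lines carrying both subunits. If neither does, we will check dose and expression, then disrupt the gene with an independent guide.

The chosen design will be confirmed in the organoids. Failure of ADAT3 alone will not be classed as evidence sufficient for an off-target verdict, and we will commit to stable rescue lines only after the pilot.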